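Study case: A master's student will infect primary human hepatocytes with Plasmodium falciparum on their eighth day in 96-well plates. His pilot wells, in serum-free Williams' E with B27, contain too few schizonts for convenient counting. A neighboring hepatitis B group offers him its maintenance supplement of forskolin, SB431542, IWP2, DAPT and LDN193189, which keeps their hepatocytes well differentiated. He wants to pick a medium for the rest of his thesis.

Question 1. Should he expect the supplement to solve his problem?

No. It will probably give fewer and smaller schizonts than his present medium, or at best no gain. Keeping a hepatocyte differentiated does not necessarily make it a good host for this parasite.

Question 2. What should he try instead?

He should test additives separately and judge them by the parasite. For counts, the candidates are SB431542 at 10 µM or DAPT at 5 µM. IWP2 at 0.5 µM mainly improves size and maturation. He should treat daily from the day after plating, resume after the three-hour inoculation, and score schizonts and host nuclei five and seven days later. These expectations rest on limited, mostly day-five evidence, so he needs at least three independent experiments of his own.

Question 3. If two additives work, can he simply combine them?

He cannot assume so, since the disappointing supplement itself contains three helpful compounds. He must run the pair beside the base and the better single additive, sharing donor and sporozoites, and accept it only if it wins both comparisons.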